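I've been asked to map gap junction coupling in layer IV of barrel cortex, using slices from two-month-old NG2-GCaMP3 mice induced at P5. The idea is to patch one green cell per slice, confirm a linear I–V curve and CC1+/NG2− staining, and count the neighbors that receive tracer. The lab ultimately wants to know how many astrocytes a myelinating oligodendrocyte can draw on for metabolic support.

I should stain every injected cell for myelin basic protein (MBP) and credit its network to a myelinating cell only if it has MBP+ sheaths. In one such mouse line at least, fluorescent cells in this layer that pass our criteria lack MBP at one month and still at three. They are probably differentiating oligodendrocytes, though stalled cells or CC1+ astrocytes are possible. I could count partners perfectly and attach the number to the wrong kind of cell.

Before patching, I'll stain spare fixed sections of the same age, region and induction with anti-GFP, CC1 and anti-MBP. That will show whether GFP+/CC1+ cells joined to sheaths are there to be found.

Then each pilot slice needs about a week:

1. I'll fill the cell with 5 mM biocytin and photograph its position. Biocytin crosses gap junctions, so I must be able to tell the injected cell from its partners.
2. I'll fix the slice and permeabilize it overnight in 1% Triton X-100 with 10% goat serum.
3. Anti-MBP goes on at 1:100 in the same mixture for four nights. I still need CC1 and NG2 staining too.
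4. After washing, I'll add secondary antibody and fluorescent streptavidin for two days at 4 °C.
5. I'll collect confocal planes 0.3 µm apart and trace outward from the injected soma. A coupled neighbor's sheaths don't count, and neither does a negative result at a depth where no myelin has stained.

If the sections are rich in labeled myelinating cells and my injected cells lack MBP, my picking is at fault, and I'll try a reporter with verified brightness in mature cells. If the sections hold few, I'll try a label that doesn't depend on this line.

Maps from MBP-negative cells will be reported under putative differentiating oligodendrocytes, targeted by live fluorescence. Only cells with their own sheaths will enter the metabolic support estimate.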